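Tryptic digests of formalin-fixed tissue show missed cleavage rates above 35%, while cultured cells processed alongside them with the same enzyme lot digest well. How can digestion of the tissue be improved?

The likeliest cause is incomplete reversal of formaldehyde crosslinks, which block lysines and restrict access for trypsin. The cell controls clear the enzyme, so I would strengthen the extraction first.

1. Heat the tissue in 2 to 5% SDS with 300 mM Tris, pH 8 to 8.5, at 95 °C for 60 to 90 minutes, sonicating before and after. Concentrated Tris helps by scavenging released formaldehyde.
2. If the tissue is embedded, make sure it is fully dewaxed beforehand. Use 5 to 10 µm sections and two or three xylene washes, followed by graded ethanol.
3. After extraction, reduce, alkylate and remove the SDS by SP3 or S-Trap. Wash thoroughly, since residual detergent inhibits trypsin.
4. Measure the protein so that you do not underdose the enzyme. Digest with Lys-C at 1:100 for two to three hours, then trypsin at 1:25 to 1:50 overnight at 37 °C and pH 8.

Compare your current protocol with longer heating, extra enzyme and both on adjacent sections. A stronger bias toward missed lysines than in the cells points to residual formaldehyde damage, while a similar rise at arginine suggests poor solubilization or inhibition.

Some modification is irreversible, especially after prolonged fixation. If the rate plateaus, allow three missed cleavages in the search, compare similarly fixed samples and favor peptides ending in arginine for targeted work.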